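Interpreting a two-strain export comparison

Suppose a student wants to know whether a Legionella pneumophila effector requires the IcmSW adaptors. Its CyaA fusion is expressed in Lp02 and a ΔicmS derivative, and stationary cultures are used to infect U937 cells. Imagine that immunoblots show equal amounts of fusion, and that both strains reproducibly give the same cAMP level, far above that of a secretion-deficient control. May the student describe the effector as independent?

Cyclic AMP accumulates in this assay when the CyaA fusion reaches the host cytosol and is activated by calmodulin. The strains are compared as follows:

Relative export = (mutant cAMP − background) / (wild-type cAMP − background).

The secretion-deficient control supplies the background.

Culture age matters when this ratio is low. Stationary ΔicmS cells contain less of the coupling protein DotL than stationary wild-type cells, so weak export cannot be assigned to the missing adaptor alone. Such a result calls for a repeat with early induction, a late exponential harvest of both strains and RalF as an independent control.

Here, however, the ratio is about one. A weakened apparatus could make an independent effector seem dependent, but it could not raise a dependent effector to wild-type export. The equal immunoblot signals also exclude the possibility that extra fusion in the mutant is hiding a defect. The straightforward reading is therefore correct, and the student should record the effector as IcmSW-independent without repeating the assay on younger cultures.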